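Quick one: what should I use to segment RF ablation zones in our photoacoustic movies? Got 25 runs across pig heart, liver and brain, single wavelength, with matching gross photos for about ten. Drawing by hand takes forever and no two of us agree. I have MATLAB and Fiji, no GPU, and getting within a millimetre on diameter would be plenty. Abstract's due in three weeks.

I'd use baseline normalisation, thresholding and a connected region seeded at the electrode tip, all in MATLAB. It needs no GPU, and ten photos are enough to check a threshold but too few to train a network comfortably.

Average about a second of frames before ablation and another at the end, preferably after cooling, since temperature also raises the signal and makes hot lesions look too big. Register with imregtform if needed, calculate fractional change, and mask the electrode and pixels with baseline near the noise. Smooth with imgaussfilt at about 0.2 to 0.3 mm, and start with a threshold of three standard deviations of the change in untreated tissue. Clean up with imclose and imfill, keep the region at the tip with bwselect, and get diameters from regionprops.

Inspect the sign of the change in each organ first. Heart and liver often brighten with coagulation, depending on wavelength, but brain may darken or show a dark core with a bright rim. Use absolute change if both occur. If recordings stop while hot, use the same time after RF off throughout and call the result an estimate.

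In brain near 780 nm, the core signal can rise and then fall during heating, probably because coagulation scatters light away, so even absolute change may miss it. If so, average traces in 0.5 mm rings around the tip and take the outermost ring that turns downward under steady power as a rough boundary. This varies between setups and may not hold for RF, so check it against your brain photos.

Have two people independently measure the photos in Fiji, in the plane matching your images. Tune the threshold while leaving out one run at a time, then report bias and error on the omitted runs. With only about three photos per organ, keep one rule unless a tissue clearly fails. Width will probably be more reliable than depth because light fades through the lesion.

If thresholding misses your millimetre, try Fiji's Trainable Weka Segmentation on the change images, which learns from a few scribbles and copes better with patchy lesions. For ragged edges alone, refine your mask with activecontour. Do the photographed runs this week, freeze the settings, then batch the rest, saving an outline overlay for each so failures are obvious.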